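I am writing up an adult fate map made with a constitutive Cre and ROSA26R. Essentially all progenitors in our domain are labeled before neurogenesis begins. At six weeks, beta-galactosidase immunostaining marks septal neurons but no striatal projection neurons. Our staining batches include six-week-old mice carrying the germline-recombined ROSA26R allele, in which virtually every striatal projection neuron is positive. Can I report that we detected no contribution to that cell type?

Yes, you can report that with the animals you have.

An empty region misleads when Cre acts too late or too weakly, or when recombined neurons fail to show the reporter. Timing and efficiency are the first suspects, as ROSA26R covers most adult forebrain neurons with an appropriate driver. Your early, nearly complete progenitor labeling deals with those.

Reports on reporter coverage conflict between labs. There are qualitative, unexplained signs of missed neurons in Fgf8-CreER and Fgf17-CreER lineages, even in late embryos. Someone without validation should therefore check an important negative with a neuronal reporter such as Tau-lox-STOP-lox-mGFP-IRES-nLacZ, accepting that it will not show progenitors.

Your germline-recombined mice already supply the validation. They show that the recombined allele is detectable in the very neurons you are scoring, at the same age and with your protocol. Another reporter cross is unnecessary.

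Score the sections as usual, check that the control panels show corresponding striatal levels, and state that this driver and reporter labeled septal neurons with no detectable contribution to striatal projection neurons at six weeks.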